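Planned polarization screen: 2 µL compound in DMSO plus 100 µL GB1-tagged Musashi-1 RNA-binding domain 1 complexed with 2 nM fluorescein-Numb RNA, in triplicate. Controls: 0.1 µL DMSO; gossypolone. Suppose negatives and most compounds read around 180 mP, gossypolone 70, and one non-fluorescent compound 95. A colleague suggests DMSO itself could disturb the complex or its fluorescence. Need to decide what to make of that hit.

I can see why the solvent comes up. The compound wells contain about 2% DMSO and the negative controls only about 0.1%, so those controls can't tell me what the higher concentration does to the complex or to fluorescein. To explain the hit, though, 2% DMSO would have to lower polarization by 85 mP. Every other compound well receives the same 2 µL, and most read 180 mP, just like the negatives. They are effectively my matched vehicle controls, and they show no appreciable shift.

Could the compound interfere optically instead? It is non-fluorescent, so it adds no depolarized emission. Scattering from precipitate, or quenching that shortens the fluorescence lifetime, would usually raise polarization. Quenching severe enough to let background dominate would be obvious in the total intensity from the same read.

I would therefore treat this as a real primary hit that DMSO doesn't explain. It covers about 77% of the window between the negatives and gossypolone, and most likely reflects reduced binding of Numb RNA to Musashi-1. I'd take it into a dose-response series at constant DMSO to establish its potency.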